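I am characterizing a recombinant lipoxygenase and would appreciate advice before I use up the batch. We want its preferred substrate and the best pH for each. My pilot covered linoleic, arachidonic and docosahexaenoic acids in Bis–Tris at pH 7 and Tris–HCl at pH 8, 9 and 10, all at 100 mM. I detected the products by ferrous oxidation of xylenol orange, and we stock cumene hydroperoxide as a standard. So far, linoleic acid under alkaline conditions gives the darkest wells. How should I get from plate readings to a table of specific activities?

The usual approach is to read the whole plate against one cumene curve, but that assumes every well yields the same color per mole, and yours will not. Moving from pH 8 to pH 10 in Tris can about double the signal with no additional product, even though the reagent makes every well strongly acidic. Product identity matters too: docosahexaenoic hydroperoxide gives only around half the cumene response, while linoleic gives around four fifths. Both biases favor your darkest wells.

Start with the calibration, which deserves most of your effort. Set up a blank and a cumene dilution series in each of your four buffer solutions, matching the reactions in batch and concentration. The three Tris solutions each need their own. At least once, run standards of the three real products beside them.

On the day, make reagent containing 440 mM perchloric acid, 2.0 mM ferrous sulfate and 0.29 mM xylenol orange in 9:1 methanol/water. Collect timed samples and enzyme-free controls for all twelve combinations. Add 30 µL of each sample, control or standard to 150 µL of reagent, wait 15 minutes at room temperature, and record absorbance at 570 nm.

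Fit every series individually within its linear range, which for cumene ends near 100 µM. Then use the slopes from the appropriate buffer and pH:

Cumene equivalents = (sample absorbance − control absorbance) / cumene slope.

Product concentration = cumene equivalents × (cumene slope / product slope).

Multiply the initial rise in concentration per minute by the reaction volume and divide by the enzyme mass to fill in your table.

Finally, test whether known amounts of product come back correctly in each solution. The sizes I quoted are rough guides from limited evidence, and the pH dependence has not been established for fatty acid products, so do not use them as correction factors.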